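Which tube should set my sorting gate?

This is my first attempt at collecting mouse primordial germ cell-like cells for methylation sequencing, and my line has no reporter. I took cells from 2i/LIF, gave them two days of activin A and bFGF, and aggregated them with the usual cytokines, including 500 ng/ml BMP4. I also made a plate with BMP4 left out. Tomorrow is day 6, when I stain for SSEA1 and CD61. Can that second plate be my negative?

Set your gate against that BMP4-free plate, dissociated and stained exactly like the induced one. It is the right biological negative for your protocol, because it matches the age and handling of your sample while lacking the inducing signal.

That choice becomes unsafe when cells have been preinduced with BMP4 and a WNT agonist. In some such lines, more BMP4 lowers induction, so the plate without it may contain the most germ cell-like cells. You prepared yours with activin A and bFGF, and the earlier 2i/LIF supplied no BMP4 either. There is no reason here to drop the standard dose or distrust the control.

Tomorrow, exclude debris, doublets and dead cells, and use single stains for compensation. Look for a distinct SSEA1 and CD61 double-positive population that is scarce in the control, bearing in mind that either marker alone can label other cells. Sort that population from the BMP4-treated plate. Save a small portion to check Prdm1, Tfap2c and Dppa3 expression before you pay for sequencing.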